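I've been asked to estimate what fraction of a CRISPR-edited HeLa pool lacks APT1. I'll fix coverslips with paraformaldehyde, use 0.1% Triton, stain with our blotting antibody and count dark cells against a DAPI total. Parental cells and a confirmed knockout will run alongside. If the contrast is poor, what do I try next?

I'm equating no binding with no protein, in fixed material. An inaccessible site looks just as dark. One antibody to the enzyme METTL3 sees its cytoplasmic pool on blots but hardly at all in fixed cells, possibly because partners or folding hide it.

Endogenous APT1 can likewise escape standard staining, probably through masking, so I'd score normal cells as knockouts and overestimate editing.

I'll try replacing Triton with 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 95°C for 5 minutes, which can bring out mainly mitochondrial staining. I won't aim for the Golgi and plasma membrane look, which fluorescent tags seem to create. Labs' results are inconsistent, so I'll count the pool only once parental cells stain and the knockout stays dark.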